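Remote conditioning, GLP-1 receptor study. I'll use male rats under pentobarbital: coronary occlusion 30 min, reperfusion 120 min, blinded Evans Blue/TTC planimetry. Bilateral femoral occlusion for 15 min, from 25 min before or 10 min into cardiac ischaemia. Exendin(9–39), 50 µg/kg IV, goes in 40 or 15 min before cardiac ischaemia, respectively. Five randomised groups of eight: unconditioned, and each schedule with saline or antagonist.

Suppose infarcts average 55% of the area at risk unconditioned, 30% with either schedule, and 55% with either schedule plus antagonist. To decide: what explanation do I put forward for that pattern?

I have a 25-point benefit with either schedule, and it disappears with a GLP-1 receptor antagonist. My first question is whether exendin(9–39) could simply damage the heart, since there is no antagonist-only group. To hide intact protection, it would need to add about 25 points, equivalent to taking unconditioned infarcts to 80%, and land on the control value at both dosing times. That seems unlikely for roughly 15 nmol/kg of a fairly selective peptide whose expected effects on basal glucose and circulation are modest.

Could it instead make the heart impossible to protect? That would explain the return to 55% more neatly. However, it blocks a surface receptor, and I see no good reason for it to disable the kinases and mitochondrial machinery that adenosine or opioid receptors can engage independently.

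I also ask whether the stain's assumptions hold in this tissue. TTC was established on infarcted myocardium and relies on dead cells losing dehydrogenase activity and cofactors, while Evans Blue needs a sharply bounded perfusion territory. Rat hearts have few collaterals, and two hours of reperfusion gives adequate washout. The antagonist has no evident way to distort either property enough to reclassify a quarter of the area at risk.

I would put forward that limb ischaemia protects the heart through a pathway requiring GLP-1 receptor activation, most plausibly by released endogenous GLP-1, whether conditioning comes before or during cardiac ischaemia. I would leave the peptide's source and the receptors' location open, because systemic blockade cannot show that they are on cardiomyocytes. Testing the antagonist alone and with local cardiac preconditioning would strengthen the specificity claim, and I would expect about 55% infarction in the first case and preserved protection in the second.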